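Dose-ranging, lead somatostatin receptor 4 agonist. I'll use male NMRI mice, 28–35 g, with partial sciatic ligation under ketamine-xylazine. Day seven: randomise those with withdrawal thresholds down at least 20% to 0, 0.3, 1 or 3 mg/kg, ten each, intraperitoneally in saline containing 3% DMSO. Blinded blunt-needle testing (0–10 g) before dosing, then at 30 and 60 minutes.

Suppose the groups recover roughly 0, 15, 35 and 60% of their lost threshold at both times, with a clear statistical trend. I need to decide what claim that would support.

Let's draw the four groups and ask what else could produce that staircase. Injection stress can raise withdrawal thresholds, and DMSO has some biological activity. But every mouse gets the same injection and the same 3% DMSO, and our vehicle group recovers essentially nothing at either time. To explain 15, 35 and 60%, those effects would have to grow with drug dose, and they have no reason to. We can dismiss them.

Next, our readout is a movement, so sedation or weakness could delay withdrawal. The ketamine-xylazine is long gone by day seven, leaving the agonist itself. It would need to impair responding appreciably across the dose range to explain this curve. Nothing here suggests that, while reduced nociceptive signalling fits the receptor's known function. Unchanged thresholds in the opposite paw, or normal rotarod performance at 3 mg/kg, would strengthen the interpretation as we develop the compound.

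We can claim that a single intraperitoneal dose partially and dose-dependently reverses established mechanical hypersensitivity after partial sciatic ligation in male NMRI mice, reaching about 60% at 3 mg/kg at both 30 and 60 minutes. The trend alone doesn't establish that 0.3 mg/kg works, and we haven't yet located the maximum effect or shown receptor dependence.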